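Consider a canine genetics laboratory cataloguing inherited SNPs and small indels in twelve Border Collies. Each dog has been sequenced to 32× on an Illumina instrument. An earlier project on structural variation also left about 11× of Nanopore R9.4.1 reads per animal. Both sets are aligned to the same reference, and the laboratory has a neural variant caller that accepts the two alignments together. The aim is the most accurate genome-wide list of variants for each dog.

These dogs should be called from their Illumina reads alone. At 32×, short reads already settle most sites. Shallow R9.4.1 data contribute weak candidates and conflicting indel alleles in homopolymers and tandem repeats, which a network does not reliably ignore, even when trained on that coverage mix. Expect joint calling to double or triple the error, with indels hit hardest.

Depth governs the choice. Below roughly 15× Illumina, even 10× Nanopore helps. For an overall gain, 20× Illumina needs about 20× Nanopore, and 30× needs about 30×, while 50× leaves nothing to gain. With adequate short reads, the benefit lies in SNPs and duplicated regions, so Illumina alone remains preferable for genome-wide indels.

These approximate thresholds rest on limited human data, and laboratories report mixed results. To check them, downsample a truth sample excluded from training to your depths, then call each platform alone and both together. Score SNPs and indels separately, overall and in repeats and duplications. Combine only where (1 − joint F1)/(1 − best single-platform F1) is below one.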